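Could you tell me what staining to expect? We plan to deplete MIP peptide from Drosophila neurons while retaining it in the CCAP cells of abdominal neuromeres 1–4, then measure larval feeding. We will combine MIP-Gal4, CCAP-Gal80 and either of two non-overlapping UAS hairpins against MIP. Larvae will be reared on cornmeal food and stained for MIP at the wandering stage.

Most people would ask about off-target knockdown, but your two independent hairpins provide for that. I would ask instead about the step where something hindered is counted as something absent. Partly disabled machinery can go on doing a good deal of its job. In the yeast proteasome, trimming one residue from the Rpt2 docking tail makes the tail look dispensable, possibly because the rest still binds, while deleting all three residues exposes its role.

Your trimmed tail is Gal4 under Gal80. A little hairpin can destroy many transcripts, so I suspect that MIP staining may fade in the spared cells as well as the targets. You could then assign a feeding change to the wrong source of peptide.

The matching name is no guarantee: CCAP-Gal80 lets some MIP-Gal4 reporter expression through in neuromeres 1–4, whereas Burs-Gal80 and Pburs-Gal80, from genes expressed in the same cells, suppress it. Switch to Pburs-Gal80, and confirm with your driver and UAS-mCD8-GFP that those cells are CCAP-positive and GFP-negative. Then compare their MIP staining with that in no-hairpin controls. If they are protected, it should match in all four segments while falling in your targets.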